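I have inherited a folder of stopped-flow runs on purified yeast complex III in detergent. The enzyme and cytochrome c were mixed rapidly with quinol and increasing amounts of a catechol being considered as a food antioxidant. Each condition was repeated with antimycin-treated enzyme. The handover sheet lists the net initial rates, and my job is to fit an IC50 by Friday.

Before fitting, I need to know why those net rates change. Catechols donate electrons, and this one might ferry them from quinol to cytochrome c, especially when the blocked enzyme leaves it more substrate. Matching the blanks by dose would not cancel that.

I'll recover both original slopes and plot them beside their difference, all on one scale. If the antimycin-free runs slow while the blocked runs stay level, inhibition is plausible. If the blocked runs accelerate while the totals hold, I'll report suspected interference, because an IC50 would imply inhibition I haven't demonstrated.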